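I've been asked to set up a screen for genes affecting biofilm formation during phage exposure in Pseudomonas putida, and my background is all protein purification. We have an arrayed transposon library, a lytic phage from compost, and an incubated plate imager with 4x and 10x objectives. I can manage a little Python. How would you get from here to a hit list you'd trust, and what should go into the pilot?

I'd screen every mutant with and without phage, imaging over time, and look for those whose response differs from what their untreated biofilm and growth predict. Much as with a purification, most of the work is getting the assay right first.

For the pilot, use the parent, a lapA mutant as a poor biofilm former, a matrix-null strain (which may take several deletions), a phage-resistant isolate, and medium and phage-only blanks. Start at OD600 0.01 to 0.05 in 150 µL, in clear, flat-bottomed 96-well plates at 30 °C. Try MOIs of 0.001, 0.1 and 10, added at inoculation or after about four hours. Image hourly for 24 to 48 hours, since P. putida biofilms disperse as nutrients run out and one endpoint can mislead. Use 4x for coverage and 10x to check what the objects are, then finish with a wash and 0.1% crystal violet.

After lysis, matrix-deficient cells can form large aggregates that score as biofilm and hide the mutants you want. This may not happen in P. putida, so check the matrix-null wells with phage. If they form clumps larger than the parent's colonies, set a maximum object area for all wells and record the clumps separately. Confirm on fresh wells that the null scores near zero and real colonies are kept.

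Choose a condition that gives a reproducible, intermediate response, and repeat it on three days. Include a whole plate of parent to expose edge effects, then rehearse with two library plates. A Z′ above 0.5 between controls is excellent, though lower is workable with replication.

Run the library at least twice from independent cultures, with controls on every plate, recording OD too. Always pin from a working copy, and keep phage away from the master plates. In Python, scikit-image and pandas will cover background correction, segmentation and scoring. Normalise to each plate's median, compare treated with untreated, and flag mutants beyond about three robust standard deviations in both runs. Look at every hit's images, because lysis debris can pass for biofilm. If segmentation proves unreliable, use matrix labelling, or crystal violet provided the lysed null stains near blank, and check hits with viable counts.

Finally, restreak the hits, retest them with an independent readout such as a matrix stain or reporter, and spot phage dilutions on each to separate receptor mutants from biofilm effects. Confirm insertion sites by sequencing. I'd trust genes supported by independent insertions or a clean deletion with complementation, as transposons can also affect downstream genes.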